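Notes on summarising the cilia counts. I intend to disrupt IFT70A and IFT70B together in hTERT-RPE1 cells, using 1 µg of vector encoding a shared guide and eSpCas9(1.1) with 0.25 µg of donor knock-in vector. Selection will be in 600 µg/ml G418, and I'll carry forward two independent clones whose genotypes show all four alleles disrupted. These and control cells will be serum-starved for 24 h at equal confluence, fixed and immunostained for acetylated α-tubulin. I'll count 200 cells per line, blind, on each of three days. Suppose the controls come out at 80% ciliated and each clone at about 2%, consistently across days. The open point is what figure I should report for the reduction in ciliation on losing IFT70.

Before attributing the whole drop to IFT70, it is fair to ask whether Cas9 damaged something else. Your clones share a guide, so they could share an off-target site. However, that site would have to lie in a gene essential for ciliation and probably lose both copies in both clones, despite your using a high-specificity enzyme. That is unlikely, whereas near-complete loss of cilia is just what removing a core IFT-B subunit should cause. Re-expressing IFT70 would confirm the attribution, but I wouldn't expect it to change the figure.

Clonal variation or incomplete cell-cycle arrest could also lower ciliation. With matched confluence and starvation, though, it is hard to see either taking two independent clones from 80% to 2% on all three days.

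Report that ciliation fell from 80% to about 2% in each double-knockout clone, a drop of 78 percentage points, or a relative reduction of about 97.5% (78 divided by 80). Show the clones separately, with their spread across the three days. Since 2% is only about four cells per count, "roughly 97 to 98%, a near-complete loss" conveys the right precision.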